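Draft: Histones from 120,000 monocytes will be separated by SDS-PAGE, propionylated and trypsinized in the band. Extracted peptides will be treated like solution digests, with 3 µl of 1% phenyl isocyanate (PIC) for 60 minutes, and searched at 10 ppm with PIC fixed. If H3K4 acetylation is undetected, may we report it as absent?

Comments: This negative would rest on a reaction used outside the conditions it was developed for. Residues from an added preparation step may exhaust a reagent, making unconverted material look like missing material.

Although that mechanism is conjecture, gel extracts do label incompletely with this recipe. A faint acetylated peak could disappear, and the fixed search would conceal the failure. Increase the dose as well as the time, since time alone is unproven:

1. Extract without formic acid, and buffer to pH 8.5 in 10 µl.
2. In a fume hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile.
3. Incubate for 90 minutes at 37 °C.
4. Search with PIC as variable. If abundant peptides are well labeled and the mark is still missing, report it as "not detected".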